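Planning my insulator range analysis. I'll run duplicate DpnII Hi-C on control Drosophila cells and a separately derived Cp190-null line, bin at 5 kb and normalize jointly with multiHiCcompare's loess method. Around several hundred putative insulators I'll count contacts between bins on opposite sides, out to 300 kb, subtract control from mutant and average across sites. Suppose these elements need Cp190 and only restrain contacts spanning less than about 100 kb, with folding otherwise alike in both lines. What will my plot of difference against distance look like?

Your readout is the relative frequency of ligation between two bins, so it responds to sequencing depth, digestion, copy number and each library's distance decay as well as to insulation. Could those produce a mutant gain if the sites did nothing? They would need to favour the mutant consistently across hundreds of locations. Sampling noise has no preferred sign and largely averages away, while joint loess normalization specifically removes systematic differences between libraries as a function of distance. Local copy-number differences between the lines could affect individual sites, but are unlikely to produce a shared 100 kb cutoff. With folding otherwise alike, inactive sites should give a curve near zero, noisiest at the shortest distances. Running the same calculation at random unbound positions will show that baseline.

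Normalization could also hide some real gain, because it assumes that most contacts at each distance are unchanged. Several hundred sites in roughly 120 Mb of euchromatin means that perhaps a tenth to a fifth of pairs separated by 30–50 kb cross one. That could trim your signal and push unaffected pairs slightly negative, but erasing it would require most pairs to change similarly.

You should therefore see a positive mutant-minus-control difference at short separations, declining to about zero near 100 kb and staying flat out to 300 kb. Because you are subtracting counts, and contacts are most abundant at short range, the largest values should lie within the first few tens of kilobases, although the very first bins may be erratic. The tail will fade gradually and may enter the noise somewhat before the true limit, so a mutant-to-control ratio is a useful companion for locating the endpoint. Plot against the separation between the two bins, since using each bin's distance from the insulator would put the cutoff near 50 kb for symmetric pairs.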